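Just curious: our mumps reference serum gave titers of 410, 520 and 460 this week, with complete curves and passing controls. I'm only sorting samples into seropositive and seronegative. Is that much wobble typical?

Yes, that's typical, and quite tight. Your highest and lowest titers differ by less than 1.3-fold, with a coefficient of variation of about 12%, while up to twofold between runs is generally accepted for serological titrations. With complete curves and passing controls, you can carry on.

The wobble only matters for samples near your cutoff, so repeat those within about twofold of it and call them equivocal if the runs disagree. Keep logging the reference titer, since a sustained drift is an early sign of a change in your reagents.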